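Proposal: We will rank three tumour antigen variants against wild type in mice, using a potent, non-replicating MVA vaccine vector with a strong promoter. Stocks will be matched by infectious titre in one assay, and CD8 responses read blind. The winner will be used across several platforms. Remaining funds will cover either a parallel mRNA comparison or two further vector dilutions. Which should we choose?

Review: Most readers would worry about unequal stocks, but your matched titres deal with that. My concern is that each candidate will be made in great quantity, which can obscure differences that matter at modest levels. Plant biologists meet this when an overproduced phosphate transporter leaves seedlings as leaky as having none, probably through misplaced protein, although native amounts correct the defect.

Your strong vector could likewise make a good construct look unremarkable and cost you the best variant. Adenovirus can hide an antigen's advantage in mice over a range of doses, possibly because dilution leaves fewer producing cells, each as productive as before. For MVA I can only suspect this, but further overlapping dilutions would not settle it.

Fund the mRNA arm. Begin with 1.5 µg in lipid nanoparticles, primed and boosted intramuscularly, in about ten mice per group, adding more for multiple comparisons. Pilot wild type to place its response above background and clearly below MVA's. Analyse the platforms separately, and keep variants that win reproducibly as mRNA without losing in MVA.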